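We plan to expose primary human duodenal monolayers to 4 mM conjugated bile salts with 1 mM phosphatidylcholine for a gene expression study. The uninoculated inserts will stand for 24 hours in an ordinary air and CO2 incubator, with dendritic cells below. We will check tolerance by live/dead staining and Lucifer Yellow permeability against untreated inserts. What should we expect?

Many would warn that dead monolayers can look intact under the microscope, but your two readouts cover that.

Your cells will meet bile without their natural bacterial neighbours, and pared-down conditions can heighten sensitivity. Targocil, for instance, stops Staphylococcus aureus in broth, yet for unknown reasons can fail to block its wall polymer production in serum. In gut cultures with a deoxygenated apical side, this bile dose alone can wreck the epithelium, as can commensals alone, although together they leave it intact. There, the dose must be chosen with both present.

However, that injury from 4 mM bile depends on hypoxia, and your inserts are in air, where the same mixture is harmless by itself. Expect viability and permeability close to those of the untreated inserts. Run your tolerance check as written, take it at face value, and proceed at 4 mM.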